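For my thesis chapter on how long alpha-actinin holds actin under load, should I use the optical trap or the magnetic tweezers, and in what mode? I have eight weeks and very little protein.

Use the optical trap at constant force, stepping to a load and holding until release. Alpha-actinin typically holds actin for around a second to tens of seconds, which suits a trap, and you get lifetimes directly. Ramps need a conversion that can obscure catch bonding, which you will want to look for.

I'd use the three-bead geometry, with a biotinylated, phalloidin-stabilized filament stretched to a few pN between two 1 µm beads, above a pedestal sparsely coated with alpha-actinin. This loads the bond along the filament and lets one molecule give many events. Start around 0.05 pN/nm, move the stage in a square wave, and hold whenever binding displaces the beads. Feedback is optional if you measure the force for each event.

Use 10 µL chambers and start near 1 nM protein, attached through a tag if possible, then block with BSA. Dilute until no more than about one pedestal in five binds and releases are single steps. That costs only nanograms per chamber, so freeze single-use aliquots and dilute in low-binding tubes.

Aim for five or six forces between 1 and 15 pN, with 50 to 100 events each, across at least ten molecules. Keep the pulling directions separate, run a control without alpha-actinin, and fit survival curves, counting holds you ended early as censored. If the directions differ, check with slow ramps, around 5 pN/s, before attributing that to alpha-actinin, since sudden loading might itself change how a bond breaks. Allow two weeks for setup, four for data and two for analysis and repeats.

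If you have only one trap, or dumbbells aren't working by the end of week two, hold an alpha-actinin bead over immobilized filaments. It is easier, though it adds a vertical force component. Magnetic tweezers at constant force are better if lifetimes run to minutes or your lab already has a working actin tether assay, since you can follow dozens of beads at once. Otherwise, many bonds will break before the magnets are in position, and each rupture loses the bead.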